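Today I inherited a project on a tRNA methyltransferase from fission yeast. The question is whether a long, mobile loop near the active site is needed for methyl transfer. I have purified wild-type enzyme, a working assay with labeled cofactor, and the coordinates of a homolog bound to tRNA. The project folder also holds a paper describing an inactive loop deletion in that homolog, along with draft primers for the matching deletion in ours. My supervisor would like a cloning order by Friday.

If I order only those primers and get an inactive protein, what will I know? Something in the missing stretch will have mattered, but it could be a single ordered residue at the edge that holds the tRNA in place. An annotation does not guarantee that everything inside it is flexible. I need constructs that tell the body from the hinges, and I should order them together.

First, I will locate both proposed endpoints on the homolog's structure and mark nearby residues that touch RNA. Where the model is unclear, I will mark conserved edge residues, particularly arginines and lysines.

Second, I will place my main deletion inside the disordered, variable region, leaving every marked residue. This choice matters most, because this construct answers the question I was given.

Third, I will make the published version with a partner that differs only by having the suspect boundary residue put back. Should no suspect emerge, I will make two shorter deletions, pulling in one end at a time.

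Fourth, I will replace each suspect with alanine in an otherwise normal enzyme.

Fifth, I will titrate all the proteins over roughly a thousandfold range at a fixed reaction time and record how much of each methylates the same fraction of tRNA. One concentration could hide large differences.

An active interior deletion and add-back, together with a weak point mutant, would put the defect at the hinge and make the body dispensable in this assay. If the interior deletion is folded yet weak, the body probably contributes, and I will mutate its conserved residues in groups in case they cover for one another.

A binding assay would be no shortcut, since tRNA can bind normally and still sit incorrectly. Whatever I find will apply to this loop and this tRNA, and other substrates will need their own comparison.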